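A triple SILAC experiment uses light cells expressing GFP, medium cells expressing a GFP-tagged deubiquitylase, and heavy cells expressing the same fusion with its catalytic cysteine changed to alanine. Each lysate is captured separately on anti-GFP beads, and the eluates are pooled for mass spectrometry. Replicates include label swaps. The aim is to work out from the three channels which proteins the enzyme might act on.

Each channel contains bead background plus whatever its bait holds. For one protein at equal bait recovery, write L = b, M = b + w and H = b + m, where w and m are the amounts bound by wild type and mutant.

Selecting on high H/M assumes that substrates always have m > w. Blocking cleavage can indeed raise m. However, if the mutant retains free ubiquitin in its active site, m can approach zero. Then H/L approaches one and H/M falls below one, even for a real substrate. Only M/L = 1 + w/b reports binding independently of the mutant's behaviour.

The analysis follows directly:

1. Test M/L and H/L separately, initially requiring twofold enrichment at a 5% false discovery rate.
2. Take the union, including proteins reproducibly enriched only with wild type.
3. Annotate each with log2(H/M) minus the bait's log2(H/M), rejecting none for its sign.

Obstruction by ubiquitin remains a lightly supported explanation. Look for mutant-specific mono- or di-ubiquitin by blotting unpooled eluates, and favour wild-type-only binders if it is strong. Test catalysis separately.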